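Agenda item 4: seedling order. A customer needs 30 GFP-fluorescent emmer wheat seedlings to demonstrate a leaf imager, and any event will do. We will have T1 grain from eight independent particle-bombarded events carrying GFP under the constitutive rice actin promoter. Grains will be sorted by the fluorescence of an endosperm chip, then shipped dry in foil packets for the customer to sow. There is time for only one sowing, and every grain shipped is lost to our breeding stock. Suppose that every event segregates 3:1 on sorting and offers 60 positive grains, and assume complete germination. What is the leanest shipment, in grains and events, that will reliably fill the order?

Start with what the sorting tells us. A glowing chip shows that the endosperm carries and expresses GFP. The embryo almost certainly carries it too, because both tissues inherit matching parental alleles. We therefore need no allowance for the negative quarter once grains are sorted, and none for germination.

The customer, however, needs glowing leaves. Rice actin is normally active there, but bombardment often inserts multiple or rearranged copies at unpredictable sites. An event can express in endosperm yet be weak or silenced in seedlings. A 3:1 ratio suggests one expressing locus, which may still contain many copies, so it does not remove that risk.

Notice that siblings share an insertion and can fail together. Sending all 60 grains from one event therefore gives little protection against the main uncertainty. Since we are saving grains and any event is acceptable, spreading the shipment evenly across all eight is the cheapest protection.

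Now we can size the margin. Four grains per event makes 32, and one failed event spoils the order. Six per event makes 48 and survives three failures, but only if every remaining seedling glows. Eight per event makes 64 and survives four failures with two seedlings spare. For illustration, if each event independently had a three-in-four chance of good leaf expression, 48 grains would succeed about 89% of the time and 64 about 97%. Going to 80 would buy only another two or three percentage points.

Ship 64 positive grains, eight from each of the eight events. This covers the risk that some events fluoresce in endosperm but not in leaves, and keeps 52 positives per event for breeding. I am fairly confident it will fill the order, although the margin is a judgement because leaf expression is unmeasured.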